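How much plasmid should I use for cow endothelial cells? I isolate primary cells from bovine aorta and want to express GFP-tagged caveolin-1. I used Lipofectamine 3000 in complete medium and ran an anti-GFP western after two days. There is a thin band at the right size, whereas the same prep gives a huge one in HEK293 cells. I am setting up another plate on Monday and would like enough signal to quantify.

Best answer: Stay at about 2.5 µg per million cells. More is unreliable, probably because the cells sense plasmid DNA and suppress its expression through TBK1/IKKε. Inhibit those kinases by adding 5 µM MRT67307 to your complete medium just before the complexes. Rinse at four hours and **add the inhibitor again**, since the first dose alone won't work. Wash it out at 24 hours and harvest at 48. Expect roughly four- to fivefold more protein in human aortic endothelium. Bovine cells may differ, so titrate from zero to 5 µM and compare bands.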